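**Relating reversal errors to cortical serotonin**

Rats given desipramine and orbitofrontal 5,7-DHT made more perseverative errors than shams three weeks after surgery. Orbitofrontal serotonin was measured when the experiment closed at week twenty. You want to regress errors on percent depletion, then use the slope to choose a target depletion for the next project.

Do not choose a target from this regression. Orbitofrontal serotonin can be down roughly 80% at three weeks yet normal by three months, so your predictor misses the depletion present during testing. Keep all the behavioral data. Prepare separate, identically infused rats and shams, and assay them at week three. Use 16 × (SD/difference)² + 1 per group for 80% power at two-sided 0.05. This estimates the group depletion accompanying the impairment, but cannot supply individual values or a slope. Recovery timing is only loosely known, so sample any later stage that matters.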